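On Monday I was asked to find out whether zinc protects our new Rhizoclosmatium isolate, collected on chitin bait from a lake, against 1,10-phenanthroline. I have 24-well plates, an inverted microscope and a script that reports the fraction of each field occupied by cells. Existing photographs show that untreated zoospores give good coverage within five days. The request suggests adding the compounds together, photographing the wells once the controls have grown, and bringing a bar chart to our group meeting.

A single set of photographs could mislead me. Zinc might keep spores alive without allowing development, leaving them as inconspicuous as dead ones. The essential addition is a period in plain medium followed by a second measurement.

First, I will prepare duplicate solvent, metal-only, chelator-only and combined wells from each of three independent harvests, with metal present from the start. I will try 4, 20 and 100 µM phenanthroline, looking for a dose between one that spores recover from unaided and one that nothing survives.

I will use 100 µM ZnCl₂ and reduce it if the zinc-only wells suffer. Going higher risks precipitation or inhibition. Parallel treatments with 20 mM MgCl₂ and 20 mM CaCl₂ will address specificity.

On day 5, I will image everything and carry on however empty it looks. Every well, including the chelator-only controls, then has its liquid replaced with 1 mL of medium lacking chelator and added metal. Another quick image will tell me whether the spores stayed. Unattached ones get a gentle spin and go back in.

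On day 9, or later if development is slow, I will image with identical settings and make sure the script is measuring sporangia and ignoring precipitate.

For each date and dose, protection equals combined area fraction minus chelator-only area fraction. I will test it with a beta mixed model including metal, chelator, time and their interactions, with random effects for wells nested within harvests, and correct for multiple comparisons.

A day 5 advantage means growth was supported during exposure. One seen only on day 9 means the ability to recover was preserved. Equal regrowth sends me to more chelator, and no regrowth to less chelator or a shorter exposure.

Support for delayed protection is narrow, so I should expect it to be partial or even absent in this isolate. Any rescue could also reflect metal binding the chelator, so I will not present it as proof of a zinc-specific or metalloprotease target.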